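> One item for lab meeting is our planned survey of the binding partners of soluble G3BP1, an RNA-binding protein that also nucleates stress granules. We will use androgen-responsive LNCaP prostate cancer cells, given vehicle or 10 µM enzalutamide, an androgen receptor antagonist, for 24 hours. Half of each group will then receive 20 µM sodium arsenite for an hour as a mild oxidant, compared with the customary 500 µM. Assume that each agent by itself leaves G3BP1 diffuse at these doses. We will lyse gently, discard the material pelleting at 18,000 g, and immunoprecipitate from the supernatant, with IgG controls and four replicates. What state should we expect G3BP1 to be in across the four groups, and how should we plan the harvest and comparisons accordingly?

It is tempting to expect diffuse G3BP1 in all four groups, since neither agent condenses it alone. That requires the combination to stay below the assembly threshold too, and the single treatments do not tell us how close to it they come.

Granules form rather abruptly once enough mRNA has been released from ribosomes. Arsenite promotes this through eIF2α phosphorylation, and a low dose can do so partially without visible granules. From general knowledge of LNCaP cells, androgen signalling supports their metabolism, mTOR activity and protein synthesis. A day of enzalutamide could therefore leave them with weaker translation initiation and less reserve against an oxidant, so that 20 µM arsenite tips them over.

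Against this, the dose is 25-fold below the customary one, and reduced mTOR activity can sometimes hinder granule assembly. But 500 µM is generally well above threshold, so that margin is less reassuring than it looks, and both treatments plausibly press on translation. I expect diffuse protein with vehicle and either single agent, and lean towards granules in at least some doubly treated cells. That is an uncertain prediction, though likely enough to plan around.

If it happens, your spin becomes a selection step. Stable granule cores can survive gentle lysis and sediment at 18,000 g, taking G3BP1 and its partners with them. In that group alone you would precipitate the leftover pool, and relocation could look like lost binding. IgG controls address nonspecific capture and replicates address noise, so neither would reveal this. Normalizing to recovered bait would correct its amount but not the change in which complexes remain.

Before the full survey, stain all four groups for G3BP1 and a second granule marker at the exact harvest time. At harvest, keep the pellets and blot matched proportions of total lysate, supernatant and pellet, including the partners you later call as lost. If distribution is unchanged, make the planned factorial comparison. If the combination shifts G3BP1, report that sample as the residual soluble pool, and treat partners that move into the pellet as redistributed.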